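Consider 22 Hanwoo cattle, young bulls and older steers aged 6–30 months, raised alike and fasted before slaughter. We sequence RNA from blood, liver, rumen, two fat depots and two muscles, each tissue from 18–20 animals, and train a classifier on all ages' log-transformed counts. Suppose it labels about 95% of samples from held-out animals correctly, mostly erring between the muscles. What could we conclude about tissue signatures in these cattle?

Let's start with what tissue classification relies on. It is usually applied to mature, anatomically distinct organs, whose differences far exceed those between individuals. Our cattle are still developing, and age is entangled with castration, so could that variation blur or mimic tissue identity? It would have to rival the enormous expression differences between liver, blood, rumen, fat and muscle. By six months the rumen is functional and these identities are established, so that is unlikely. Nearly every animal also supplies every tissue, which means age cannot stand in for the tissue label.

We might also wonder whether the classifier recognises individuals, but we tested on held-out animals. Its errors fall where biology predicts, between two muscles sharing most of their expression programme.

So we can conclude that these tissues have strong expression signatures that generalise to other similarly raised Hanwoo, despite the mix of ages and castration status, with the two muscles least distinct. About 95% is far above the roughly 14% expected by chance. That does not mean expression is unaffected by age or castration, only that tissue identity remains clear through whatever changes they cause.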